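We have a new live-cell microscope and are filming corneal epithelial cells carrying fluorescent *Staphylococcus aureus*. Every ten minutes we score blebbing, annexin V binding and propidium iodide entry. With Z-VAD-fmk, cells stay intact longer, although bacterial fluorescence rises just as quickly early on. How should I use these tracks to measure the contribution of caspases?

Ordinarily you would attribute the shift in survival curves to caspases, but Z-VAD-fmk also inhibits purified staphopain A. This staphylococcal protease itself causes blebbing, annexin V staining and lysis, and early bacterial growth doesn't require it. Your movies therefore fit either target, and the bacterial share of the protection is unknown.

Film caspase knockout cells, and use a reporter in parental cells to see whether activation precedes rupture. Then track wild-type, protease-deficient and complemented infections, with and without drug, until mutant-infected cells die too. Any drug-induced delay remaining there implies another target.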